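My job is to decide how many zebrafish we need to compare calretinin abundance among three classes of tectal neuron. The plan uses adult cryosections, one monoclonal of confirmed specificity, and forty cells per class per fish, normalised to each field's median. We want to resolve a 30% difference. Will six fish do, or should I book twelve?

Before calculating power, I notice that every comparison crosses cell classes through a single reagent. If detection favours one class, it will do so in every animal, and replication will only tighten the interval around a wrong answer. Normalising won't remove it either.

I don't know that our monoclonal does this. But equally specific parvalbumin antibodies can, for unknown reasons, make the same mouse ganglion cells look weak or strong. Something similar could create or reverse our 30%.

The class ranking therefore needs independent confirmation before I size the experiment. I'll first co-stain several fish with a calretinin antibody from another host. For each cell I'll calculate log2(A/median A) − log2(B/median B), using background-subtracted intensities and field medians, with fish as replicates. A 30% effect is only about 0.4 on that scale, so the gap between classes must be well below that before I book the full cohort.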